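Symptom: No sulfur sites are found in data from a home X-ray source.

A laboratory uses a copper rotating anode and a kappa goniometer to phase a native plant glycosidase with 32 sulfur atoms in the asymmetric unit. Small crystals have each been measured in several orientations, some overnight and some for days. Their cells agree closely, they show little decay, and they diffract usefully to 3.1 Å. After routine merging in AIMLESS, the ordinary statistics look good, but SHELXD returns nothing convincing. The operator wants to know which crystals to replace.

Replace nothing until you have merged the data another way. At the copper wavelength, sulfur changes Bijvoet amplitudes by only about 1%. Scaling errors too small to spoil ordinary statistics can hide that difference, and repeated measurement does not reliably remove them.

1. Index all sweeps consistently and export them unmerged, with Friedel mates separate.
2. Run phenix.scale_and_merge on all of them. This is the step that matters most, because it scales locally in reciprocal space and weights data sets to preserve anomalous differences.
3. Lower minimum_datafile_fraction from 0.30 to about 0.05, or below the ratio of your smallest to largest observation count, so that overnight runs are included.
4. Retain sweeps whose individual anomalous correlation is zero or slightly negative.
5. Group the cells with BLEND, but merge each group in Phenix, since BLEND's synthesis mode calls AIMLESS. Compare the merges with phenix.anomalous_signal and SHELXC. Use the full set unless a group is clearly better, excluding only truly non-isomorphous crystals.
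6. Look for an overall half-set anomalous correlation of roughly 0.6 or more, and d″/σ (mean |ΔF|/σ(ΔF), about 0.8 for noise) of at least about 1.3 near 3.4 Å. Aim for multiplicity in the hundreds, with mates separate, and overall I/σ well over 100. If the signal stays weak, add long, low-dose runs on good crystals.
7. Send the Phenix intensities through SHELXC, cut where d″/σ drops to 1.3–1.4, even near the diffraction limit, and allow SHELXD up to 10,000 trials.
8. Find a detached, high-scoring group on the plot of CCall against CCweak, and confirm it by density modification.

These targets are rough guides with little evidence behind them, and they may shift on your instrument. It is also unsettled whether XSCALE does as well, so run the same checks on alternative merges.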